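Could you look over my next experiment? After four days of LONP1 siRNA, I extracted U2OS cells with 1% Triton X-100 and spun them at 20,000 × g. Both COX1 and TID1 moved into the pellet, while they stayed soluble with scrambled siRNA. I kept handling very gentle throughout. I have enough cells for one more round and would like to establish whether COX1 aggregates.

Spend that round comparing sonicated and unsonicated extracts. Gentle handling can leave a membrane protein like COX1 in easily dispersed material, so pelleting beside TID1 doesn't establish aggregation.

Halve each Triton lysate and give one half eight 5-second pulses on ice before the spin. Centrifuge everything together and calculate pellet/(pellet + supernatant). Adjust the power so that knockdown TID1 stays insoluble while SOD2 and VDAC are extracted. A surviving COX1 excess over scrambled siRNA supports aggregation. If COX1 alone is released, describe it as detergent-insoluble but sonication-sensitive.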